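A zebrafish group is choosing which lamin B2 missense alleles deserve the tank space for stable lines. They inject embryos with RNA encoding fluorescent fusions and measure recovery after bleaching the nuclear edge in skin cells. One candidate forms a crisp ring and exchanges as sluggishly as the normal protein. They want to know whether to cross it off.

**1. Does this show that the allele is harmless?**

No. The farnesyl membrane anchor could produce both the ring and the sluggish exchange despite faulty assembly or import.

**2. What should they inject next?**

They need normal and candidate lamin, each with and without a CaaX cysteine-to-serine substitution that prevents farnesylation. They should compare localization and recovery between similarly expressed proteins of equal anchor status.

**3. Which outcome would justify keeping the allele?**

A difference in either pair would. One seen only without farnesylation suggests compensation by the anchor. The precedent is a single fly mutant, so these injections test whether it extends to fish.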